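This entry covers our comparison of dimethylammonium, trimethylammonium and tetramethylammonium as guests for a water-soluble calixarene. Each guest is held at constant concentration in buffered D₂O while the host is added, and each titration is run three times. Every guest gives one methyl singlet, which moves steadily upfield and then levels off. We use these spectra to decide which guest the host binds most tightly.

The usual approach is to fit one peak per molecule and sort the Kd values, which can mislead when other protons on the same molecule would give a different order. Here, each guest's nonexchanging protons are equivalent and give one singlet. There is no choice of guest probe and nothing to pool, so the usual approach is right.

1. Check the pH and the shift reference across each series, because drift can imitate binding.
2. Fit the singlet to δ = δ₀ + Δδmax·f. With host concentration L in excess, use f = L/(Kd + L), since little host is consumed.
3. If Kd is near or below the guest concentration P, use f = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd, because binding then depletes the free host.
4. Inspect the curvature and residuals, since a ranking needs well-determined constants.
5. Take confidence intervals from the replicates, which capture preparation errors that a single fit misses.
6. Rank the guests from lowest Kd to highest, leaving differences within the uncertainty unresolved.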